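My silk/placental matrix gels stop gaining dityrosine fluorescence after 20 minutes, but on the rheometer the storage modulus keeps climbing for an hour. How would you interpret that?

Most likely the enzymatic crosslinking finishes at about 20 minutes and the network then keeps stiffening physically. Collagen in the placental matrix can assemble into fibrils over that hour, particularly at 37 °C, and silk chains can associate and begin forming beta sheets. Neither requires new dityrosine.

The plateau could also be optical, since a saturated detector or increasing cloudiness can hide continued reaction. Alternatively, the rheometer sample may be reacting more slowly because it is cooler, or drying at its edge. Match the temperatures and time from mixing, and seal the edge with light mineral oil.

The quickest test is to let a gel reach 20 minutes, then overlay it with catalase to remove the remaining peroxide, using a thin sample so this happens quickly. If it still stiffens like a buffer-treated control, physical assembly is the likely explanation. Run silk alone and a blend without peroxide too, to see which component contributes. On the reader, repeat at lower gain and follow absorbance at 400 nm for turbidity.

If those checks are ambiguous, freeze and acid-hydrolyse gels at 20 and 60 minutes and compare dityrosine by HPLC. Equal amounts would confirm that its formation has stopped. Meanwhile, use the modulus plateau to set your curing time, and compare formulations at the same age, because silk gels can keep stiffening for days.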